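# Checking emulsion-cast films for layers that SEM can miss

When you cast a film from an emulsion and need to know whether the lipid stayed dispersed, a freeze-fracture section without layers does not settle the question. In pea protein films with candelilla wax, scanning electron microscopy (SEM) shows a compact, unlayered matrix containing globules. Yet cross-sections of films made with stained wax show three layers by differential interference contrast (DIC) microscopy. Relying on fracture SEM alone, you would call them dispersed.

## Why it happens

The wax probably segregates partly during drying, at least toward the air side. The bottom layer could be wax-rich too, or could be settled protein carrying some wax.

One possible explanation for the disagreement between methods is that SEM mainly shows relief, so different zones look continuous. Alternatively, the optical procedure may contribute bands, for example at cut edges. Dye, preparation, optics and magnification all differ, so copy the whole optical procedure before varying its parts.

## What to do

1. Stain the lipid with Sudan Red III before emulsifying. Cast this film and a lipid-free control.
2. Mark the air side, section both films alike, and examine them by DIC at 200×.
3. Check the color in bright field. In an evenly thick section, edge bands redder than the core suggest lipid enrichment. Bands that are no redder, especially if also present in the control, point to settled protein or an edge effect.
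4. Image both faces by SEM, the air side at 1000× and the underside at 2500×. Compare several areas with the control, looking for porous patches above and irregular particles below. Texture supports the sections but cannot identify wax by itself.

## Where it applies

This layering occurs in films about 100 μm thick, made with partly undissolved pea protein, wax particles up to about 70 μm and no added emulsifier, and dried for about a day at 25 °C. Check first before extending it to other waxes, fully dissolved proteins, finer or stabilized emulsions, or faster drying.

Fracture SEM remains sufficient for reporting a compact interior, embedded globules or a layer it clearly resolves. With oleic acid in the same protein, its unlayered reading agrees with the other checks.

## The decision

Call the lipid dispersed when the stain spreads evenly through the thickness and neither face looks coated compared with the control. Report probable enrichment at whichever face has a redder band. With fracture SEM alone, write "no separate layers were resolved" and leave dispersion open.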